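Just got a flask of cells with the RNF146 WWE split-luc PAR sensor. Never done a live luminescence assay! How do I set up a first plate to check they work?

Seed about 20,000 cells per well in a white 96-well tissue culture plate, and keep some growing to freeze. Confirm which luciferase you have. For firefly, switch next day to 100 µL of HEPES-buffered, phenol red-free medium with 150 µg/mL D-luciferin. NanoLuc needs live-cell furimazine substrate instead.

Set up triplicates for vehicle, 0.01% MMS, and MMS after an hour in 10 µM olaparib, plus cell-free blanks. Equilibrate with substrate for 20 minutes at 37°C, read a baseline, then add MMS. Read every two minutes for an hour, with one second integration and no filter. If you use H2O2 instead, titrate around 25 to 50 µM for firefly, since higher doses can suppress the light and make a working sensor look dead.

A rise that olaparib blocks means they work. If it's weak, add a PARG inhibitor to let PAR accumulate. If there's no light, check substrate and sensor expression, including whether it needs doxycycline.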